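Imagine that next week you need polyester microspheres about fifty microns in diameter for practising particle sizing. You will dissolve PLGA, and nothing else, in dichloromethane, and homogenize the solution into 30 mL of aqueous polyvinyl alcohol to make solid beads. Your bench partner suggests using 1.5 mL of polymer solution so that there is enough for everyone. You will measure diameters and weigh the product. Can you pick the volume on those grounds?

Yes, you can, and it is worth seeing why, because a very similar preparation would get a different answer.

When people want porous beads, they blend in a water-soluble polymer such as PVP, which leaves holes behind. In single emulsions of 80/20 PLGA/PVP in dichloromethane, the amount of organic phase then matters a great deal. At 2–2.5% of the water volume, you get pores on the micron scale. At 1% they are smaller than a micron, and from 3% upward they are small or gone. Your partner's 5% would be a bad choice for that job.

Now look at what is in your vial. You have PLGA and solvent, with no pore former, and you want solid beads. There is no pore structure for you to lose. What you care about is diameter and how much powder you collect, so those are the right grounds for choosing a volume.

Take the 1.5 mL, set the mixing speed for the diameter you want, let the solvent evaporate, and wash, dry and size your beads as usual.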